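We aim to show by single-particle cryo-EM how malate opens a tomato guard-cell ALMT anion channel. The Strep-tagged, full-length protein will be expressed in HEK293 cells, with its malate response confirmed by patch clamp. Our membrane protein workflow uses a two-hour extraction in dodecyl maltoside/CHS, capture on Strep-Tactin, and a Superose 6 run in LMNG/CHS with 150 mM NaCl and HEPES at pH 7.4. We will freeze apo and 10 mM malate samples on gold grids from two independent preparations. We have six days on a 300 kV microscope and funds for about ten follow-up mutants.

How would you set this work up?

Your comparison depends on the apo channel being empty, and CHS gives me reason to doubt that. It is a sterol carrying a succinate half-ester, so it presents a carboxylate resembling one end of malate. It accompanies the protein from extraction to freezing, at high local concentration in the micelle. If it enters between the membrane helices, its head could pair with the pore arginines that recognize malate while its sterol body obstructs the pathway or holds the gate in one position.

I cannot say that this will happen in the tomato channel, but the consequences would be expensive. Both maps might show the same conformation, or an ordered succinate head on a poorly resolved sterol might be modeled as malate. Independent preparations would reproduce the error, and patch clamp would miss it because those cells never meet CHS. Even the mutants could appear to agree, since removing a pore arginine may impair current whichever ligand occupied the map.

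Free succinate from CHS hydrolysis concerns me less, as little should form in the cold at pH 7.4 and gel filtration removes what has accumulated. Malate is soluble enough that it will not vanish into micelles or precipitate at 10 mM. The absence of membrane voltage could leave a bound channel closed, but that limits the interpretation without creating false ligand density, and your recordings will indicate how much opening to expect near zero millivolts.

Leave CHS out from extraction onward, using dodecyl maltoside followed by uncharged GDN, and confirm on a small batch that the channel still gives a clean dimer peak. Then make both preparations that way, split each into apo and malate samples, and divide the six days between the conditions. Spend the ten mutants on residues that contact malate-dependent density or move at the gate, and call the structure open only if its pore is wide enough to conduct.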